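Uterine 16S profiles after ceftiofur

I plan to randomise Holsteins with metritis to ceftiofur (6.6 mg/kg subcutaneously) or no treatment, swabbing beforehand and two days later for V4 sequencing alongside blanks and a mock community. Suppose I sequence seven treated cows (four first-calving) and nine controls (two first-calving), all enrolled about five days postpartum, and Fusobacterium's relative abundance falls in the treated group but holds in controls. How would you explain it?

Let's start with the drug. At this dose we are presumably giving the long-acting formulation, which is converted to active desfuroylceftiofur and reaches uterine tissue and lochia over the following days. Fusobacterium is generally susceptible and is growing actively in a metritic uterus, so a cell-wall inhibitor has both the opportunity and the time to act.

Next we follow the bacteria to the swab. They can multiply, die or drain away in discharge, and parity could influence that turnover. We have four of seven first-calvers against two of nine, so could that be the explanation? Each cow has her own baseline, so parity would need to change the two-day trajectory itself. The groups differ by about 35 percentage points in first-calvers, meaning their decline would have to exceed that of older cows by nearly three times the observed treatment difference. That is implausible in cows with the same disease at the same postpartum stage, especially when the controls, including two first-calvers, hold steady. Plotting individual changes by parity would readily reveal it.

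From the swab we extract DNA, including some from dead cells. That leftover DNA would tend to mask killing. Extraction and primer biases apply to both groups, while the blanks and mock community check for gross distortion in these bacteria-rich samples.

Finally, we turn reads into proportions. Fusobacterium's share could fall because other organisms expanded, but a treatment-specific bloom large enough to do that alone is less likely than suppression of a susceptible, abundant organism. We would need quantitative PCR to put a size on the absolute fall.

So we would explain the result as ceftiofur suppressing Fusobacterium relative to the rest of the uterine community, most likely through direct antibacterial action. The parity imbalance is worth reporting but is unlikely to change that reading.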